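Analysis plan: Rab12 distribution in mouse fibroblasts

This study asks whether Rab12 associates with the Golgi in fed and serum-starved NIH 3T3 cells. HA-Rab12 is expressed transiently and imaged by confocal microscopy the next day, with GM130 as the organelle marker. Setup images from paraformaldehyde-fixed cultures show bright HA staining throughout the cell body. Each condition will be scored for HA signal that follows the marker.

Scoring the current images could wrongly classify Rab12 as absent from the Golgi. Fixation retains the abundant soluble protein that covers the organelle, and retagging the other terminus would leave it there. We will therefore remove cytosol before fixation.

Live cells will receive two washes in chilled buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2), followed by five minutes on ice in buffer containing 40 µg/mL digitonin. After one wash, five minutes in 5× buffer and a final 1× wash, they will be fixed and stained.

Support comes from qualitative HeLa images, and findings elsewhere are inconsistent. We will first check performance with unextracted, untransfected and soluble-GFP coverslips. Retained cytoplasmic GFP will prompt more digitonin or longer exposure, while detachment or distorted GM130 will prompt less. If HA vanishes, we will replace the 5× soak with 1×.

Scores will describe extraction-resistant Golgi signal. They will neither estimate the bound fraction in living cells nor exclude other locations.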